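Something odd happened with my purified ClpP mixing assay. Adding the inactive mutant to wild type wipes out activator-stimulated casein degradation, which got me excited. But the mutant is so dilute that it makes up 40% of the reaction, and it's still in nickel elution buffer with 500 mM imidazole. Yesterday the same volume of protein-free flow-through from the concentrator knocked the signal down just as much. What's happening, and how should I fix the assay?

The elution buffer is almost certainly responsible, since protein-free flow-through reproduces the whole effect. You're adding 200 mM imidazole to the reaction, along with salt and possibly a pH shift. The mutant could still inhibit, but this experiment can't tell you.

1. Exchange both proteins into the same assay buffer using a desalting column or two rounds of dialysis. Size exclusion is better if you also suspect aggregates. Keep about 100 mM KCl and 5 to 10% glycerol for stability.
2. Concentrate the mutant until it makes up 10% of the reaction or less, spin out precipitate, and remeasure protein. Concentrating alone doesn't lower the imidazole concentration.
3. Hold wild type and total buffer volume constant, and titrate mutant from about 0.25 to 4 times wild type. Include mutant alone, no activator, an unrelated protein, and the new flow-through, which should now be harmless.
4. Preincubate the proteins before adding activator and casein, comparing short and long incubations, because assembled rings may exchange subunits slowly.

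If the new flow-through still inhibits, check its pH and test the buffer components individually. Running the casein on a gel will separate real inhibition from fluorescence interference.

If only the cleaned mutant inhibits, repeat with activator well above total ClpP. Inactive ClpP can still bind activator, so rescue points to sequestration, while persistent inhibition supports mixed complexes. Confirm those with differently tagged proteins on a native-gel immunoblot, since even an assembly-defective mutant can trap wild type in inactive rings.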